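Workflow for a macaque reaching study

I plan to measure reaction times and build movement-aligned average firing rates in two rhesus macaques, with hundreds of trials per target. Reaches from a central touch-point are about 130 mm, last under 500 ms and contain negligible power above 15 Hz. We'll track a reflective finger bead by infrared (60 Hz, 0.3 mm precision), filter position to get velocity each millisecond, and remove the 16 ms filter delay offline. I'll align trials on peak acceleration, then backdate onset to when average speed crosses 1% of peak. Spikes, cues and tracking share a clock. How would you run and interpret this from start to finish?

If this study gave wrong latencies despite clean traces, the likeliest culprit would be a shared error in movement onset, which a common clock wouldn't reveal. The 17 ms between frames is the obvious suspect, but 60 Hz sampling captures frequencies up to 30 Hz, and your reaches contain almost nothing above 15 Hz. Proper interpolation therefore recovers the trajectory between frames. Frame timing also varies relative to movement across trials, and you remove the filter delay. Smoothing may shift the apparent start by roughly several milliseconds, which is small beside reaction times of a few hundred milliseconds and neural leads of around a hundred.

The other candidate is noise at the 1% threshold. Peak speed should be roughly 500 to 700 mm/s, putting the threshold at 5 to 7 mm/s. Single-trial velocity noise could be roughly 10 mm/s, but hundreds of trials bring that below 1 mm/s. Just average the signed velocity along the reach direction before taking its magnitude, since averaging magnitudes leaves a positive noise floor. Noise in the acceleration peak adds some alignment jitter, which mostly broadens the averages slightly.

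I would run it as planned. Reject trials with bead dropouts or anticipatory movements, filter, remove the 16 ms delay and align on peak acceleration. For each monkey and target, find the interval from the average's 1% crossing to that peak, and subtract it from each trial's peak time. Reaction time is that onset minus cue time, and spikes are aligned to the same onset before averaging. Estimate the interval separately for any conditions with different reach speeds. You should get sound reaction times and movement-aligned firing rates, with onset understood as the start of detectable finger motion, which follows muscle activation. Only claims about absolute leads of around ten milliseconds would call for faster tracking.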